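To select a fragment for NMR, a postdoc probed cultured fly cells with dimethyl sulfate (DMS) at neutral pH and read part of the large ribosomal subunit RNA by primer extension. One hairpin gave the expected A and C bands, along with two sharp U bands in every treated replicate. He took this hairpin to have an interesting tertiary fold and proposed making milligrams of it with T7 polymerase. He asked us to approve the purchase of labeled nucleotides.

The purchase should wait, because those two bands may mark pseudouridines. Sequencing shows this base as U, but it appears more susceptible to DMS. His T7 product would lack it, so he could spend months seeking a fold that never existed.

He should retain both bands in his figure, restrain folding with A and C alone, and consult rRNA modification maps. Since evidence for this explanation is sparse and inconsistent across labs, he should also test it directly.

The test uses the carbodiimide CMCT at 0.17 M on roughly 30 micrograms of unprobed total RNA, in denaturing urea-bicine-EDTA near pH 9 (10 minutes, 37 °C). After precipitation, 50 mM sodium carbonate with 2 mM EDTA at pH 10.4 (four hours, 37 °C) removes adducts from ordinary U and G. Surviving extension stops that are absent without CMCT indicate pseudouridine.

He can also probe a small batch of unmodified transcript alongside identically refolded cellular RNA. Bands unique to the cellular sample favor modification. Refolding cellular RNA alone would settle nothing, as its pseudouridines remain. If CMCT is negative, an unusual environment stays plausible.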